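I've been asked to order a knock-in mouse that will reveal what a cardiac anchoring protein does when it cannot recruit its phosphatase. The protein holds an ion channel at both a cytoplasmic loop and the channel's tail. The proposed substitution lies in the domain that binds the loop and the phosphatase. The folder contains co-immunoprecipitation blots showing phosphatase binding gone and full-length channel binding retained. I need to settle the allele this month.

Ordering now could give us a mouse whose phenotype we blame on the phosphatase when loop binding is also broken. The tail contact alone could explain that reassuring channel band. I'll first compare wild-type and mutant anchor, exactly as the mouse would express them, against complete channel and versions missing each binding region. The tail deletion matters most. If wild type binds it and equally expressed mutant doesn't, this allele confounds two losses and I'll seek another. If both contacts hold separately, I can recommend the order.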